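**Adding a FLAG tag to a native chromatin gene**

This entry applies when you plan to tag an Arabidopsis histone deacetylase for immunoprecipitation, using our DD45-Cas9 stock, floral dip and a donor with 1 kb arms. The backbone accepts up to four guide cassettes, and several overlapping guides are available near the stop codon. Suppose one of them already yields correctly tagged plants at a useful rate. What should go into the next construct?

A plant can have one perfect insertion junction and still lack a correct allele. At Arabidopsis ROS1, which one guide targets well, junction positives stay frequent with three or four cassettes even though precise knock-ins drop severalfold.

1. **Start from one cassette of the proven guide.** Filling the other positions can cost usable plants, even with different guides.
2. **Before adopting more, dip a three-cassette version of that guide alongside it.** The drop is documented at one locus and labs' results disagree, so your gene needs its own test. Match the donor and Cas9 stock to isolate cassette number.
3. **Raise several hundred T1 plants per construct.** Precise events are uncommon, so grow more if they run under a few percent.
4. **Shortlist by junction PCR, then amplify from outside both arms.** Only a correct full-length product qualifies a plant as precisely tagged.
5. **Compare qualifying plants as a share of all those screened.** This is the yield you can use. Stay with one cassette unless three beat it on that measure.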